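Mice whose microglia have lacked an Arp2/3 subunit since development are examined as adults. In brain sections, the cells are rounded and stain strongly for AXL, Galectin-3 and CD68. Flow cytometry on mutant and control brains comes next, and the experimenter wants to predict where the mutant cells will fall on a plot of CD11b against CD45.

The plot records two proteins that those stains never measured. Activation markers can rise while identity markers fall, so reactive histology does not imply higher CD45 or CD11b. Cells are also affected unequally, so one cloud can become two. Sketch both within the CD45-low band, one with control-like CD11b and one markedly lower, which a conventional gate would lose. Among live, single CD45-low cells lacking CD3, CD19, Ly6C and Ly6G, inspect the whole CD11b range and report low/(low + high) per mouse. Evidence for this pattern is narrow, so measure both markers against your own controls.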